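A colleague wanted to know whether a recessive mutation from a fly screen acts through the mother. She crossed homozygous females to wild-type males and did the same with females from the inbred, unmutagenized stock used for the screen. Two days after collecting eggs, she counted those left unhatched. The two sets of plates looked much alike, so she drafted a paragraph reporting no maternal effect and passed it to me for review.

The conclusion is premature. An inbred parent can lose around half its eggs to a defect of its own, so similar hatching can conceal different failures. She should add heterozygous balancer sisters and compare the two controls first. Sisters alone could exaggerate the effect, because they mask recessive background defects. If the controls disagree, she should stain timed embryos with DAPI, assign mitotic cycles, and find where parental embryos stall. She should then compare genotypes with and without that stage, excluding it from every cross. A maternal effect is supported if the controls converge while the mutant differs from both.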